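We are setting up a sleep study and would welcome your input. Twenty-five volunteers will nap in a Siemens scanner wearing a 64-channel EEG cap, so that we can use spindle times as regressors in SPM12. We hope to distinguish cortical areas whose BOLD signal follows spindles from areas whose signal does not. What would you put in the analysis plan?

I would put a whole-brain coverage check first. Experience with a Philips Intera 3T, 32-channel BrainAmp and SPM8 is that left parietal cortex can be dark enough to be discarded. Your system may differ, but any excluded area would seem unrelated to spindles. Falling below 80% of the global mean in one volume of one sleeper is enough to lose a voxel.

1. Put the group and individual masks over the anatomy, quantify regional coverage, and examine the mean images for darkness at any gaps. If all is intact, proceed normally.
2. To regain usable cortex, average the sleepers' normalised, smoothed mean images, M, to give G. Multiply each sleeper's smoothed volumes by G / M, with a guard for tiny denominators. This is a usable fix, though not shown to improve on a changed mask.
3. Refit both levels and review coverage. Darkening present in everyone will remain, so try lowering the intensity threshold within an explicit brain mask, watching for noisy voxels.
4. Regress spindle estimates on attenuation, 1 − M / G. A relationship suggests leftover artefact.

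Classify only tested cortex, and mark areas without usable signal as not assessable.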